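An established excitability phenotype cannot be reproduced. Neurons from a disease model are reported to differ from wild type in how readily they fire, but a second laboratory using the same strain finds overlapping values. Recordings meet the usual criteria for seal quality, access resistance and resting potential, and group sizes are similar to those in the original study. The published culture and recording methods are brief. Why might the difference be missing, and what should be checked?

The likeliest explanation is that the laboratories are studying different neurons or keeping them under different conditions, which recording quality criteria would not reveal. Time in culture, growth factors and dissociation can make wild-type cells more excitable or erase a phenotype acquired in vivo. Sampling different subtypes can also dilute it.

First compare absolute values between studies. Shifted wild-type values suggest culture or recording conditions, whereas matching controls with normal-looking model cells suggest sampling or the animals. Compare cell sizes, and confirm genotype, age, sex and an independent sign of disease.

Next obtain the original protocol and match temperature, solutions, stimulus and holding potential. Holding every cell at -60 mV, for example, can hide a difference caused by resting depolarization. If these are sensory neurons, step rheobase alone can also miss a difference, probably because abrupt steps outrun sodium channel inactivation. To check, add slow ramps, counting failures to fire as results, and compare spike counts at up to four times step rheobase. Exchanging raw traces for blind analysis is a cheap way to exclude differences in measurement.

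The original effect may also be overestimated, particularly if cells from a few animals were treated as independent. Similar group sizes would then leave the replication underpowered, so check whether its confidence interval actually excludes the reported effect.

If the discrepancy remains, run a blinded littermate comparison in both laboratories with one protocol, powered by animal for a smaller effect. Include a known excitability enhancer to show that each assay can detect a change.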